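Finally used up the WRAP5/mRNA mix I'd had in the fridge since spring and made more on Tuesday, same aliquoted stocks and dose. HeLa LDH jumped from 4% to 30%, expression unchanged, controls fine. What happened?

Most likely the old mix had mellowed in the fridge, and you're now seeing what this recipe does fresh. WRAP5/mRNA particles that damage membranes when new can be much gentler after a month or more at 4 °C and still express well. Excess free peptide probably does the damage, and it may gradually join the particles or stick to the tube, though the mechanism is unproven. The other candidates are a mixing difference on Tuesday or a peptide aliquot that has concentrated or dissolved unevenly.

To get your old behaviour back, refrigerate the rest of Tuesday's mix and make future batches about a month ahead. Shorter rests may not be enough. Check stored particles by DLS, expecting 50 to 90 nm, and sonicate for five minutes if they've become heterogeneous.

Meanwhile, I'd keep the mRNA dose fixed and try the current amount of peptide, three quarters and half, using a new, fully dissolved aliquot. Check the diluent against your spring notes and allow 30 minutes for complexing. On the same plate, include Tuesday's mix, matching peptide-only wells and any dregs from spring, then read LDH and expression.

If less peptide lowers LDH and preserves expression, adopt that ratio. If the new full-strength prep is already gentle, suspect Tuesday's aliquot or mixing. If both are harsh, retest Tuesday's mix beside a fresh prep at one month to confirm that ageing helps.

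Should expression fall along with toxicity, keep the original ratio and halve the dose or shorten the exposure. About 1 µg of mRNA per 2 mL well is usually gentle even fresh. Record prep age and tube type from now on, since both may be part of your recipe.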